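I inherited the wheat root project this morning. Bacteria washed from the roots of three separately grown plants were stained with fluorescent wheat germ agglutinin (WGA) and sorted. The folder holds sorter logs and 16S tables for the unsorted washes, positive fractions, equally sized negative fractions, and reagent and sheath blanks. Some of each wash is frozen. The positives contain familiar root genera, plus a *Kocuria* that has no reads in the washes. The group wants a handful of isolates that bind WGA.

My first instinct is to delete everything missing from the washes, especially a genus that could have come off someone's hands. That would keep the scores stable, but it could also throw away what the group wants. A binder too rare to register in a wash can become visible once the sorter concentrates it. Even a cell introduced during handling might have been selected for its surface sugars. I need two lists.

The first takes variants detected in all three washes and above 0.1% in at least two. For each plant I'll compute f × p / u, with f the proportion of WGA-positive events, p the variant's share of the positive fraction, and u its share of the wash. I'll rank the means and plot them against u to check that abundance isn't driving the order.

The second takes variants undetected in the washes that recur in the positives, preferably all three. These get no score, since I'd be inventing the denominator. Reagent DNA recurs too, so I'll demote anything at similar levels in the blanks or matched negatives. If the *Kocuria* recurs and passes those checks, it stays, whatever its reputation.

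Then I'll culture from both lists, matching isolates to exact variants because relatives can differ. Where a variant fits several species, I'll try each. I have little basis for predicting which list will pay off, so the cultures must decide.

Each isolate goes through the cytometer at the sorting concentration of WGA and across a titration, alongside unstained cells. Our WGA is directly labeled, so there is no detection antibody to control for. Staining must drop with chitin hydrolysate as the competitor, or I'll call it nonspecific. WGA doesn't need calcium, so EGTA isn't a useful test.

A negative will remain inconclusive, because strain and medium affect surface glycans. I'll describe second-list successes as binders detected only after sorting, and I won't call them root residents without evidence such as targeted qPCR on the frozen washes.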